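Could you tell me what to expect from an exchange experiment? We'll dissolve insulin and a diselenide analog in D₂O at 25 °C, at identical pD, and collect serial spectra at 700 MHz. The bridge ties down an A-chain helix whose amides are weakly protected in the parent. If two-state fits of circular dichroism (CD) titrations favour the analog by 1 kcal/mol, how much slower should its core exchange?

Most people would first worry about acidity changing the intrinsic rates, but your matched pD takes care of that. I'd question treating a molecule with a loose part as a single unit. Whatever a model leaves out tends to leak into its adjustable numbers. Fitted isotope effects in microbial nitrogen conversion can drift with the water's label strength despite good fits, probably because they absorb oxygen exchange missing from the model.

Your model omits separate melting of that helix, so its tightening probably leaks into the global energy. You'd predict fivefold slowing and might blame the sample when it fails to appear.

Expect little core slowing, perhaps 1.3-fold, though evidence for that size is limited. CD can greatly overstate the global gain here. Sample both proteins on one schedule, aim for rates precise to 5%, and take early one-dimensional spectra to catch larger effects beside the bridge.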